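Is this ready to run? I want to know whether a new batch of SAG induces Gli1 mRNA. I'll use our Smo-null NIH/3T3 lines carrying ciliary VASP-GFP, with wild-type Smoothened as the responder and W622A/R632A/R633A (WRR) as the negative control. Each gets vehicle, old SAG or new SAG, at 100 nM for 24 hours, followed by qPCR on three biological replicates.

Whenever a mutant is called a negative control, I ask which assay it is negative in, because a protein can fail one test and still pass another. WRR can suppress the ciliary phospho-VASP reporter despite failing at transcription. A635S, designed to be a PKA substrate, is the one that weakens suppression. The discrepancy is unexplained and labs' findings are mixed, so it needs checking in experiments that read that reporter.

Yours reads only Gli1 mRNA, the very output that WRR fails to induce. Reporter phosphorylation may well fall in your control wells, but it never enters your answer. Go ahead as written, normalise to your usual reference gene, and compare induction over vehicle for the two batches.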